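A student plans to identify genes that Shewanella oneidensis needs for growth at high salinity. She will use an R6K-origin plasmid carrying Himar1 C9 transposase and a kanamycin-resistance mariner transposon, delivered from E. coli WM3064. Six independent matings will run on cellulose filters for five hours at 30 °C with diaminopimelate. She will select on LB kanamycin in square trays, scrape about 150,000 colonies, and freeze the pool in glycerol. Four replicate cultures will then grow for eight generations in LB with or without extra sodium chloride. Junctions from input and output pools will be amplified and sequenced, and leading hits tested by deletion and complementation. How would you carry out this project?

Each junction count should reflect the abundance of one stable Shewanella mutant, so I would first consider what else could survive selection. The R6K plasmid needs the Pir protein, which Shewanella lacks, so resistance should overwhelmingly come from transposition, with the transposase lost afterwards. The donor is also resistant, but WM3064 cannot grow on LB kanamycin without diaminopimelate. Residual donor DNA might consume some input reads, but these should not map to the Shewanella genome.

Diversity could be lost during mating or plating. Five hours allows only limited sibling expansion, and six independent matings dilute any early jackpots. Her 150,000 colonies give roughly thirty insertions per gene before allowing for duplicates, and this genome has plenty of the TA sites mariner needs. Mutants unable to grow on LB will be absent, an ordinary limit of the method. Those lost during freezing or generally slow in broth should be depleted in both arms, so they should not look salt-specific.

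During competition, eight generations is enough for a mutant growing at half the normal rate to fall roughly sixteenfold. Matching generations also prevents slower growth in salt from shortening the selection. LB supplies compatible solutes such as glycine betaine, so uptake genes may matter more, and synthesis genes less, than in minimal medium. Added sodium chloride also imposes both ionic and osmotic stress. Both points shape which genes she finds without undermining a screen for growth in salty LB.

At sequencing, amplification bias for a given junction should largely cancel between pools. An insertion could still implicate the wrong gene by disrupting its downstream neighbors, but deletion and complementation test exactly that.

I am fairly confident that the risk of a systematically misleading result is low. I would carry out the project as planned.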